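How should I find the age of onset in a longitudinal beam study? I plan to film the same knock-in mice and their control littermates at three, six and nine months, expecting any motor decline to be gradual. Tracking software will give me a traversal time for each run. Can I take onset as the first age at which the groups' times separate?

Classify every run as a walk, crawl or failure first, with genotypes hidden. Crawling can be about as quick as walking in at least one mildly affected mouse line, so timing could date your onset too late or miss it.

Use several diameters at every age, keeping times and slips. Findings vary between labs, and some deficits emerge first on the narrowest beam. Check on each beam whether your knock-ins walk less often and whether crawls take longer. If walking declines relative to controls while times match, track onset using walked runs divided by all attempts.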